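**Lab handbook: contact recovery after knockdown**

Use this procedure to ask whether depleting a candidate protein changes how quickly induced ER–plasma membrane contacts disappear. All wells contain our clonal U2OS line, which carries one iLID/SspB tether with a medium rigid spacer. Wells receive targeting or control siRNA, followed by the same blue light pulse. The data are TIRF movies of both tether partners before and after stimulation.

The usual approach compares recovery curves directly and credits differences to the treatment. That misleads when groups carry different rigid spacers, because longer ones give faster-forming, larger contacts that fade more slowly and less completely. Here every well carries the same tether, so use the direct comparison.

1. Confirm similar tether expression across wells, because higher expression enlarges contacts.
2. Segment the plasma membrane partner with a top-hat filter and Otsu threshold, since ER structures can pass for contacts in the other channel. Discard intracellular puncta present before stimulation.
3. Follow recovery at non-activating wavelengths until contact area levels off, so that imaging does not create new contacts.
4. Fit A(t) = P + (A_peak − P)exp(−k_off·t) with P free, which separates slow recovery from incomplete recovery.
5. Calculate ln2/k_off and (P − A₀)/(A_peak − A₀), where A₀ is baseline area. These give the half-time and the fraction remaining.
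6. Compare knockdown with control across independent transfections. Read reproducible differences as treatment effects, subject to normal siRNA controls. No spacer series or length adjustment is needed.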